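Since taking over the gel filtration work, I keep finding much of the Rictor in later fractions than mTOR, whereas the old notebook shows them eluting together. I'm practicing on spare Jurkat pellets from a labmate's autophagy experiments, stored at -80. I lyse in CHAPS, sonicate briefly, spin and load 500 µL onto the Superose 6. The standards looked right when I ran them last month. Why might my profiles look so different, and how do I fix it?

I'd suspect the sonication first, unless the old notebook used the same settings. The association between mTOR and Rictor survives gentle CHAPS lysis, but local heating and foaming can break it, leaving Rictor to elute later. Skip that step and lyse for 20 to 30 minutes on ice in 40 mM HEPES pH 7.4, 120 mM NaCl, 1 mM EDTA and 0.3% CHAPS with fresh protease and phosphatase inhibitors. Spin at 16,000 g or more for 15 minutes and load straight away.

The pellets are a close second. Ask your labmate exactly how they were treated, because autophagy experiments often involve rapamycin, and prolonged exposure reduces mTORC2 assembly in Jurkat cells. Even two hours with a rapalog may reduce how much complex survives lysis, though that is uncertain for Jurkat cells in CHAPS. Starved or previously thawed pellets are also poor references. Use untreated, actively growing cells while you establish the profile.

Then compare your buffers with the notebook, especially the running buffer. Extra CHAPS, high salt or Triton left from another user can separate the complex. Equilibrate with two column volumes of cold, matching buffer. Check also that the late Rictor is still full length, around 200 kDa, since smaller bands would point to proteolysis and call for faster, colder handling.

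The quickest test is to split fresh cells and an old pellet into sonicated and unsonicated halves, then do an mTOR IP on each and blot for Rictor. Loss in both sonicated samples implicates sonication, while loss in both old samples implicates their treatment or storage. If all four are poor, remake the lysis buffer with fresh CHAPS. Run the best condition over the column, bearing in mind that mTOR also belongs to mTORC1, so its peak can stay put even when mTORC2 has fallen apart.

The column itself is unlikely to be responsible, as deterioration usually broadens peaks rather than separating partners. I'd only rerun the standards if mTOR has shifted too. Compare elution volumes rather than fraction numbers, in case the collection settings have changed.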